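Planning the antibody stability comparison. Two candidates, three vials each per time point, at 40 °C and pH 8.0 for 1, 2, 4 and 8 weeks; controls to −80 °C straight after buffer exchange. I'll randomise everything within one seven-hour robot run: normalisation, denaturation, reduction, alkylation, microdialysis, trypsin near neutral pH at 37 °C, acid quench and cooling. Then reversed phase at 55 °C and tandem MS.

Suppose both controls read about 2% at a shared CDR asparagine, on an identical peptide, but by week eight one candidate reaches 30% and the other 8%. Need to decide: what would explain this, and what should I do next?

Most likely this is a real difference in deamidation, caused by the folded structure around the asparagine. Favour the 8% candidate on this liability. Next, measure binding or potency of stressed versus control material, and repeat at formulation pH and at pH 7.4, 37 °C.

The peptide is identical, so neighbouring sequence and ionisation can't explain the gap. Greater loop flexibility, exposure or a backbone geometry favouring succinimide formation can, as can local unfolding at 40 °C.

Could the seven-hour preparation be responsible? It can add some deamidation, but the controls go through it too, capping that contribution at about 2%. Once digested, the same peptide should react equally from either antibody, and randomisation removes order bias. That can't produce a 22-point gap.

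Net increases are about 28 and 6 points. Assuming first-order loss, rates are roughly 0.04 and 0.008 per week, about fivefold apart; refine these using all time points. If the faster candidate is otherwise preferable, try substituting the asparagine or its following residue and recheck affinity.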